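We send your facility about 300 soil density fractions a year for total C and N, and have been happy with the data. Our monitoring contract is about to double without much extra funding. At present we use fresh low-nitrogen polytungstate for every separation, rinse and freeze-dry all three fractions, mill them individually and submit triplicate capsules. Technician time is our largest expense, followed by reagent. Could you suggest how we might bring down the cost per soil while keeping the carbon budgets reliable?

Start by submitting single capsules, with one sample in ten duplicated. Well-milled fractions rarely need triplicates, and this cuts capsule weighing by over 60%. Confirm it first by recalculating last year's budgets from the first capsule alone, keeping duplicates for any variable light fractions.

Next, rinse only the light fractions. Washing the heavy fraction takes time and can remove carbon. Drain, dry and mill it, use its salt-inclusive mass in the budget, and agree the salt load with us first. Oven-dry at 40 to 50 °C in preweighed containers if that saves handling, and mill in multi-vial batches.

Recycle the polytungstate through a fine filter, activated carbon and sodium-form cation resin, checking each batch's density and C and N blanks, since residue stays in the sample.

Keep measuring all three fractions and the bulk soil, since calculating one by difference hides losses. Compare old and new procedures on about ten soils before switching, as mineral carbon may step up in your record, then include a reference soil in every batch.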